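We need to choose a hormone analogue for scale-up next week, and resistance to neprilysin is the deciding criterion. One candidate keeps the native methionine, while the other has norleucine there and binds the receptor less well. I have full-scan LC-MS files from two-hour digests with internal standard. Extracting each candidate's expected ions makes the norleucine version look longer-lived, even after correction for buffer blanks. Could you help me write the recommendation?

Each of those curves falls whenever molecules leave the extracted mass, whether by being cut or by gaining oxygen. Methionine oxidizes readily and norleucine does not, so the comparison may penalize just one candidate. With oxidation capable of affecting nearly half a peptide in two hours, your ranking could change.

1. Return to the files and extract m/z = (M + 15.999n + 1.007z)/z, using average mass M, your usual charges z, and n = 0, 1 and 2 added oxygens.

2. Integrate every form at its own retention time and add the areas, since all are uncleaved. Normalize to internal standard, then to time zero. If the total drifts as oxidation grows, calibrate responses with an oxidized standard.

3. Drop the blank correction as a remedy for oxidation. The enzyme preparation may contribute, although evidence is sparse. Comparing your blanks with your digests will test that.

4. Rank the candidates on the summed curves, confirming losses by their fragments.

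If the gap closes, protease resistance gives no reason to accept weaker binding. Assess oxidation separately, because it may still reduce potency.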